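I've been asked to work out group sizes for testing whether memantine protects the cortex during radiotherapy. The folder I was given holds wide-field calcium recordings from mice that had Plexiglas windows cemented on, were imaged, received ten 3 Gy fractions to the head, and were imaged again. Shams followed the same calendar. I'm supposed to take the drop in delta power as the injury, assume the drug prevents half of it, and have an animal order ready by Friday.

I should base the numbers on a small new cohort that gets its windows after irradiation, and run the drug experiment in that order too. The existing windows sat in the beam, which can degrade their optics. Added background and blur shrink ΔF/F, so the drop I was handed may mix brain injury with implant damage. Subtracting shams won't separate them, as those implants were never exposed.

This matters because memantine can't be expected to rescue a window. Sample size scales with 1/difference², so if half the drop were optical, I would need about four times as many mice at the same variance. That fraction is only an illustration. The artifact is unquantified, and much of the loss could be real. Electrophysiology in any remaining animals would help check.

I'll propose randomizing age-matched mice to radiation or sham anesthesia, implanting everyone afterwards, and imaging at equal window ages without pretreatment recordings. Half the gap between those groups becomes my target effect, and I'll use the between-mouse variance. Friday's order will cover that cohort only.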